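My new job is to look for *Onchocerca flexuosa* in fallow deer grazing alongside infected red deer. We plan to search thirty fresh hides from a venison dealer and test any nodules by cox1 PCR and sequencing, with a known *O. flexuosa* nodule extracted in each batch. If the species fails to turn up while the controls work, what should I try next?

Most people would blame the primers, but working controls would clear them. I am more interested in the fact that my material is a layer stripped from something larger. Any separation can send one kind of target almost wholly into the portion nobody tests. In bead cleanup of DNA, short strands can stay in the waste liquid while long ones are recovered nicely.

My untested portion is the carcass. In red deer, skinning takes *O. jakutensis* nodules with the hide and leaves most *O. flexuosa* in the back-muscle fascia. For fallow deer that is only a suspicion, but enough that negative hides cannot establish absence.

Before ordering more hides, I would attend skinning and inspect matched hides and untrimmed carcasses, covering the fascia from shoulder blades to sacrum and the thighs. I would identify worms from each and tabulate species by surface, which should show whether hides miss *O. flexuosa* in this host.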